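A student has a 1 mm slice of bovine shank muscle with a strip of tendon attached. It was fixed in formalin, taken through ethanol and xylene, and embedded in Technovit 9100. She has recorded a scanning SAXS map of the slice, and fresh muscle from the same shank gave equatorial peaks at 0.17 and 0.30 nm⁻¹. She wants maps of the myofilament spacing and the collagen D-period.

**Where should she fit the muscle peaks?**

She should start the (1,0) and (1,1) fits at about 1.4 times native q, near 0.25 and 0.43 nm⁻¹, with wide bounds. Spacings shrink roughly 30%, so native windows miss them.

**Can she count on the tendon's peaks?**

No, they can vanish entirely in this resin. She should fit them only if summed meridional profiles show orders at q = 2πn/D, with D around 64–67 nm.

**Would toughness or an ethanol-only test predict survival?**

Neither would. Evidence for this resin is limited, so she must inspect the fully embedded tissue.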